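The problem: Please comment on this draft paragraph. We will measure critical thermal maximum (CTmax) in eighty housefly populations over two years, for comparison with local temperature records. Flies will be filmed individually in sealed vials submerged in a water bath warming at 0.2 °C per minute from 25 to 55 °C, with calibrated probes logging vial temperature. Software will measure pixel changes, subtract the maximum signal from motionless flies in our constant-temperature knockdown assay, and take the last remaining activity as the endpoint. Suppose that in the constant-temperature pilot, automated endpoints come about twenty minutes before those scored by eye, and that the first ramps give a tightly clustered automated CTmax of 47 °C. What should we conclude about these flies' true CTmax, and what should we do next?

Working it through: The pilot invites a simple correction: twenty minutes at 0.2 °C per minute is 4 °C, giving a true CTmax of 51 °C. That requires the delay to carry over between assays. At constant temperature, a fly can spend a long time making feeble movements that an observer sees and software misses. On a ramp, injury accelerates steeply with temperature, so this phase should be compressed. The correction does not survive, and 51 °C is also implausible given general knowledge of houseflies, which usually collapse nearer the middle forties.

Could 47 °C still be a lower bound? Thermal lag is covered by the vial probes, and missed twitches would indeed make the reading low. However, the bound holds only if nothing registers as activity after the fly collapses. That is reasonable at constant temperature, where the motionless baseline was obtained. The ramp instead keeps heating the fallen fly and its surroundings to 55 °C.

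Warming water can produce bubbles, although these would tend to give scattered endpoints continuing towards the end of the run. The body itself is harder to dismiss. Overheated muscle contracts, so legs and wings can shift during heat rigor in an already comatose or dead fly. Such movement could exceed the borrowed threshold, and a rule that takes the last activity would select it. Because it should occur at a similar temperature in every fly, tight clustering offers no reassurance. The risk is two years spent measuring when corpses stiffen, followed by a false conclusion that tolerance is unrelated to climate.

The existing films can distinguish these readings. An observer blind to the automated values should score loss of coordinated movement, then inspect whatever triggered each automated endpoint. Collapse, stillness and a late slow contraction would identify the artefact, in which case the endpoint should become the end of sustained activity before that gap.

The true CTmax is therefore not yet established. It is very unlikely to be 51 °C and is more probably below 47 °C than above it. Apply no offset, and rescore the ramp films before starting the populations.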